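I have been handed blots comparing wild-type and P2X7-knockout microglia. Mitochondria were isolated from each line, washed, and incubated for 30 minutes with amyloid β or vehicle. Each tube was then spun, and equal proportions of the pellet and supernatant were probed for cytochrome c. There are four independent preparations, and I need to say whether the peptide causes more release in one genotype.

Could released protein have escaped measurement? That would worry me with living microglia treated for hours, because they appear to export cytochrome c in microvesicles according to their P2X7 activity, leaving the cytosol unrepresentative. These tubes held isolated mitochondria, however. There were no cells to shed vesicles, and the pellet and supernatant cover the whole reaction.

I will calculate supernatant/(supernatant + pellet) as usual, subtract the matching vehicle value, and report the difference between genotypes with a confidence interval across the four preparations.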